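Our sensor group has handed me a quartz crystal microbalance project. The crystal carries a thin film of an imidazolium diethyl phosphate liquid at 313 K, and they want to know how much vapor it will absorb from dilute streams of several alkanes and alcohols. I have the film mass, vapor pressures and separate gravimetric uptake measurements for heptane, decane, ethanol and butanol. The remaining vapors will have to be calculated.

At low loading, x = p/(γ∞Psat), so a coefficient ten times too large gives me a tenth of the true uptake. That could happen for the alkanes if I simply picked the most elaborate COSMO-RS level, BP-TZVPD-FINE. Falling back on BP-TZVP would probably exaggerate their uptake and understate that of the alcohols.

My provisional choices are therefore BP-SVP-AM1 for alkanes, where this cheapest level usually comes nearest despite low coefficients, and FINE for alcohols. That expectation comes from pyrrolidinium and morpholinium liquids, and results vary between labs. I need to check it for my imidazolium film.

I'll run all three levels with matching solute files, ion files and parametrizations, making sure separate-ion coefficients are halved exactly once. After converting the dilute gravimetric data to γ∞, I'll find the mean and root mean square of ln(predicted/measured) within each family. The smallest root mean square picks the level, and the mean shows which way it leans. I'll keep measured uptakes wherever I have them and allow roughly twofold uncertainty on the other alkanes.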